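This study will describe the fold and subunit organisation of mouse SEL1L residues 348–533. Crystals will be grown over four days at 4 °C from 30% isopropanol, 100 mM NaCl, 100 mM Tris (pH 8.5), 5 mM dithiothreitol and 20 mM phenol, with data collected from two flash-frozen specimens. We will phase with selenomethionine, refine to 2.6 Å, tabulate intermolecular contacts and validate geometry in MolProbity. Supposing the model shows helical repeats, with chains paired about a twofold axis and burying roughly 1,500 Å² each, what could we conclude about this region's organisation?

Let's start with what diffraction reports, which is the electron density averaged over the lattice. At 2.6 Å, with selenium sites anchoring the sequence, we can trace helical repeats and their contacts reliably.

Could packing alone give us the pair? Twofold axes are common in crystals, and 30% isopropanol with phenol could favour contacts that are weak in water. But if this protein were simply a monomer, we would expect several modest patches, typically burying a few hundred square ångströms per chain and seldom more than about 1,000. We have 1,500 Å² on each chain, or about 3,000 in total, which is substantial for only 186 residues and typical of real dimers. Packing would have to create an exceptional contact to explain that, so it is the less likely reading. Our contact table should show whether this interface clearly exceeds the others.

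We can conclude that residues 348–533 form a stack of helical, Sel1-like repeats and assemble in the crystal as a twofold-symmetric homodimer that probably also exists in solution. We can name the helices and residues that form its interface. Its affinity, and whether full-length SEL1L uses it in cells, are further questions, for which sedimentation equilibrium and interface mutants would be the natural next steps.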